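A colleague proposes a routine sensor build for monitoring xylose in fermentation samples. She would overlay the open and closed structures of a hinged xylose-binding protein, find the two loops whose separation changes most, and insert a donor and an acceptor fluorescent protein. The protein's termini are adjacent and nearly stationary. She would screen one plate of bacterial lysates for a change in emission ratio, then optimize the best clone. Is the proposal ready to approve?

She should add fusions to the two termini and screen them in equal numbers with her insertions. Her overlay ranks distance changes, but energy transfer also depends on fluorophore orientation. With the ADP-binding protein ParM, attaching fluorescent proteins to the adjacent termini gives a functional sensor with a small signal, and more bacterial screening candidates than using two loops that close by about 20 Å. Should her protein behave likewise, she would be leaving out the richer source of hits.

Both libraries need the same fluorophore pairs. She should desalt the lysates, fix the pH, and compare spectra with and without xylose, looking for reproducible, opposite movements of the two peaks. Purified hits should respond while a nonbinding mutant does not. The eventual sensor needs calibration in fermentation medium.

**Can we be certain the end fusions will work with her protein?**

No, success in ParM does not guarantee that, but adding them is cheap. Approve the two-library version, and have her optimize linkers on whichever responds better, keeping terminal fusions if they tie.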